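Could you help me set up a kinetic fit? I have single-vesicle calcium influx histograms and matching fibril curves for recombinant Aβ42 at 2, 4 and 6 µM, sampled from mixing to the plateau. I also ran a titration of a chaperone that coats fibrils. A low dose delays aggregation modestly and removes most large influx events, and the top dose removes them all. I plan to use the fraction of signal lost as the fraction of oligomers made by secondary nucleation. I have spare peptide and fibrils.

Titrations like yours can arise when a chaperone both slows nucleation and neutralises finished oligomers. Activity then falls further than the kinetics predict, so the fraction lost cannot measure a pathway. Your most sensitive population may even be primary.

First, separate the populations. Take normalised reference histograms A and B where each dominates, and fit H(n,t) = a(t)A(n) + b(t)B(n), where n is ions per event and a and b are event counts. Check the residuals.

Next, fit each population's abundance O across all concentrations with dO/dt = k₁m^p + k₂m^q·M − k₃O. Take free monomer m and fibril mass M from your fibril curves, with p and q as reaction orders. Look hardest at early times, where a secondary-dominated model underpredicts a primary product.

Then spend your spare peptide on reactions with 2% seeds and reactions with a chemically unrelated secondary-nucleation inhibitor, each compared at its own half-time. A primary population should become scarce once seeds remove the lag, yet survive the new inhibitor.

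Finally, add your chaperone to preformed aggregates to test neutralisation directly. Leave the origin unassigned unless the results agree.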